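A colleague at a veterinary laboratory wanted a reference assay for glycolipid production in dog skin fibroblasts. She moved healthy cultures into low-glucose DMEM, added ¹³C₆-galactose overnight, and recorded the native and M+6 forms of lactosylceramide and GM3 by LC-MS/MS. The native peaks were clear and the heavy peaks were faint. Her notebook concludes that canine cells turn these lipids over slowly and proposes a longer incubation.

Peaks like these reflect how much tracer reaches the sugar donors, how much lipid the cells build, and which masses are recorded. Her data cannot yet establish slow turnover.

The medium is the first suspect. In human fibroblasts, lowering or removing glucose reportedly reduces labeling sharply, despite lessening tracer dilution. That evidence is qualitative and may not extend to dogs, so she needs a pilot.

She should give unstarved cells 2.5 mM tracer for 24 hours in 0, 5 and 25 mM glucose, treating 25 mM as the default. After extraction with internal standards, she should compare both the proportion labeled and the labeled quantity per milligram of protein. Extracts from restricted wells may be faint and should not be diluted beforehand.

She must also count M+12, at 12.04 above each singly charged native ion. Epimerization lets both hexoses acquire label, and in human cells M+6 alone misses over two-thirds of these labeled lipids, even in high glucose. A 7- to 38-hour time course should then confirm rising incorporation.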